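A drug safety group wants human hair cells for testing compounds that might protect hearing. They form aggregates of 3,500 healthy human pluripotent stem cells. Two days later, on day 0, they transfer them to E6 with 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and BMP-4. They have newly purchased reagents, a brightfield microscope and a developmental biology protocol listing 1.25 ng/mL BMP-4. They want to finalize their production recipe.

The dose can be derived by following what happens between the vial and the image.

A label gives protein mass, but cells respond to activity. Roughly, signal = concentration × activity per nanogram. Healthy lines tend to need similar signals, so one lot's dose usually transfers between them. Activity per nanogram, however, changes between preparations, reportedly enough to move the required dose sixteenfold. That figure is poorly documented, but it means the protocol's concentration leaves the signal unknown.

The missing information comes from the tissue. More BMP-4 signal produces a thinner outer epithelium, and under these culture conditions otic induction goes with a day 3 thickness near 36 µm. Matching that thickness therefore compensates for the unknown activity.

1. Cover the plausible range on day 0 with 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL.
2. Photograph about ten aggregates per dose on day 3, before increasing density can hide the layer.
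3. Measure the layer at three positions. Each aggregate's thickness is (t1 + t2 + t3)/3, and T is the mean of those values at each dose.
4. Select the dose that minimizes |T − 36 µm|. A standard deviation of about 6 µm suggests 30 to 42 µm as an informal working band. Raise the dose if the layer is too thick, and lower it if too thin.
5. Around day 21, stain for vesicles expressing CDH1, TFAP2A, SOX10, SOX2 and SIX1. From about day 65, look for MYO7A-positive hair cells. Vesicles with TTR and no SOX10 are ependymal.

Results elsewhere are mixed, so the group should complete this staining before scaling up, and should expect otic cells to be a small minority. Their recipe should specify thickness, dose and lot, with single-use concentrated aliquots kept at −80°C and replaced every six months.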